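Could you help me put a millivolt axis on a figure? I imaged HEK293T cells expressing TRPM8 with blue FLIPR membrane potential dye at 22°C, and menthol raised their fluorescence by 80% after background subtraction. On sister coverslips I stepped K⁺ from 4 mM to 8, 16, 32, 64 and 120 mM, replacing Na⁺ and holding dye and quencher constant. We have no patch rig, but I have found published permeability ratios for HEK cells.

Leave those ratios aside. If they overstate your cells' Na⁺ and Cl⁻ permeability, the Goldman-Hodgkin-Katz equation could halve your answer while still fitting smoothly. Try a Nernst calibration.

1. Read each plateau, F, about 30 seconds into the step, and divide by the 4 mM baseline, F0.
2. Regress ln(F/F0) on ln(K/4) for 16–120 mM, with a free intercept, and confirm linearity. The slope estimates |z|, the magnitude of the dye's apparent charge.
3. Judge that number before converting anything. Around 0.6–0.7 is expected, while 1 or more points to underestimated changes. Well below 0.6, your cells may be depolarising less than Nernst predicts, inflating the answer twofold or more. In that event, borrow a rig and verify the calibration before using it. Even HEK293T cells are not reliably dominated by K⁺.
4. Calculate ΔV = (25.4 mV/|z|) × ln(1.8). A slope of 0.65 would give about 23 mV.

With K⁺ dominant, you can come within roughly 10% of voltage clamp. Evidence for that accuracy is limited, and perforated-patch clamp during imaging would test it in your cells.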